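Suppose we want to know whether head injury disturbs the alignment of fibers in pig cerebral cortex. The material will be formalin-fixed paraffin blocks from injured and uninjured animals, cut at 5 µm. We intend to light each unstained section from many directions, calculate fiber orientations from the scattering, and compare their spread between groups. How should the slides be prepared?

Orientations are calculated from scattering peaks. When peaks sink into noise, angles become erratic, which could mimic injury. In human brain, at least in some thin sections, xylene dewaxing leaves gray matter in the noise while sparing white matter, although both are readable in wax. Staining recovers gray matter orientations, possibly incompletely.

It follows that good white matter cannot vouch for the cortex, and that pig tissue needs checking. Since scanning first still permits staining later, image every section in paraffin, reducing exposure for its greater brightness. Rescan a dewaxed spare to test for loss, and base the injury comparison on the waxed scans.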